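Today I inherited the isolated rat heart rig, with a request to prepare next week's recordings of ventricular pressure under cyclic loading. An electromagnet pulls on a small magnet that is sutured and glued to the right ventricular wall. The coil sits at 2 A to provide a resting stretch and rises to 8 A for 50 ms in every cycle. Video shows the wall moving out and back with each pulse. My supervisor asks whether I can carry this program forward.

I will keep the program, including its 2 A baseline, and calibrate the wall displacement at both currents as usual. The baseline supplies the resting stretch that the experiment calls for.

Current between pulses would worry me if we were pacing with loose particles. Those need the field fully off for most of the cycle, apparently to loosen from the wall and hit it afresh, and even a modest holding current can nearly abolish capture. Our magnet is sutured and glued down. It cannot separate from the tissue at any current, and changes in its pull pass straight into the wall, as the video shows. Dropping to zero would restore no impact and would change our loading conditions.

For each heart, I will fix the coil distance, inspect the attachment, and record current, displacement and pressure together. I will also watch for coil heating. If we later want to claim that these tugs pace the heart, I will check for pressure beats locked to the pulses, because movement alone does not establish capture.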